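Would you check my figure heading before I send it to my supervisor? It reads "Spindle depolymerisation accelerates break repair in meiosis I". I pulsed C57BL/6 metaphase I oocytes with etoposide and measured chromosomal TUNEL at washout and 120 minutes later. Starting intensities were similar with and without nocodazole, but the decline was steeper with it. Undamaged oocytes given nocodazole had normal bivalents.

Change it to "TUNEL labelling is reduced after recovery in nocodazole", and explain that breaks are probably being missed. Damage followed by recovery without microtubules disrupts bivalent architecture, likely shutting out the labelling enzyme. Both insults are needed, and the change develops during recovery, so your undamaged and washout controls can look fine.

Count cruciform bivalents in your 120-minute spreads, and distrust the intensity comparison if the groups differ. Then repeat the time course with comet assays. Restore your heading only if the tails also shrink faster in nocodazole.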